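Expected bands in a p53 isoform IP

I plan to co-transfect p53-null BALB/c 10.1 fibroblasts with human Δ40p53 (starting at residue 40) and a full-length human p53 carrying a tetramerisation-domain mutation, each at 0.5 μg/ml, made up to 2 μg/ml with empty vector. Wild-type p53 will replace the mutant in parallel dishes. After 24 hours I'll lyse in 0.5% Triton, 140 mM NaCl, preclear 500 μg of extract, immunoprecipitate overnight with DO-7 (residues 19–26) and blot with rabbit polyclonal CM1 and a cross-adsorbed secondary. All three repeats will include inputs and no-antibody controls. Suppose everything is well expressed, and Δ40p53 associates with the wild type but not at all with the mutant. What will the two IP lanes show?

The outcome depends on what DO-7 captures and what CM1 then detects. Direct capture of Δ40p53 would put the short isoform in both lanes regardless of association. However, the DO-7 epitope at residues 19–26 is entirely absent from a protein starting at residue 40, so that route is closed. The cells also have no endogenous p53 to act as a bridge. Both full-length proteins retain the epitope, far from the tetramerisation domain, and should precipitate well. Polyclonal CM1 recognises regions shared by both isoforms and will reveal any Δ40p53 carried down with them.

A second concern is the mouse antibody heavy chain, which runs at about 50 kDa and could obscure or mimic a p53 band. That would require appreciable recognition of mouse IgG, which is unlikely with a rabbit primary and a cross-adsorbed secondary. Nonspecific sticking to beads should likewise be slight after preclearing, and would show in the no-antibody controls.

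The wild-type IP lane should therefore show two bands, full-length p53 at about 53 kDa and co-precipitated Δ40p53 at roughly 44–48 kDa. They need not be equally intense, since complexes containing only Δ40p53 escape capture. The mutant IP lane should show the full-length band alone, at about 53 kDa for a point mutant. Both inputs will contain both isoforms, and the no-antibody lanes should be essentially blank, supporting the conclusion that association requires an intact tetramerisation domain.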